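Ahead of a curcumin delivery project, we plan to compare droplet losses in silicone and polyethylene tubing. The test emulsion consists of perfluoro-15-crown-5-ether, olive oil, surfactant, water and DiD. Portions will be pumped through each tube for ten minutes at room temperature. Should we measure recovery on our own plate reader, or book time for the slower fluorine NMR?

Fluorescence counts droplets indirectly, and an indirect count goes wrong when something packaged with the reporter changes its output. Curcumin does this to DiD in such emulsions, despite their distant spectra, making loaded droplets read low against drug-free standards. NMR would bypass the dye altogether.

That interference requires the drug to be in the droplets, however. Curcumin belongs to the later project and is not among this emulsion's ingredients. Samples and standards will have the same drug-free composition.

Use the plate reader. Resuspend the starting emulsion, prepare a twofold dilution series, and read it alongside both effluents at 644/665 nm and fixed gain. Subtract blanks, and choose the tubing with the higher recovery.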